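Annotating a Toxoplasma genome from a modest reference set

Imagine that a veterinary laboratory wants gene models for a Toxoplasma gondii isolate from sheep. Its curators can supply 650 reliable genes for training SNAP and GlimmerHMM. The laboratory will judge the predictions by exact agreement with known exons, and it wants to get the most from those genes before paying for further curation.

Give SNAP training genes with 250 bases of flanking DNA at each end, and give GlimmerHMM the same genes with 1,000.

Extra surrounding sequence seems like free information, yet SNAP predicts exons less accurately with it. For T. gondii training sets of 500 to 1,000 genes, kilobase flanks lower both the share of real exons found and the share of predicted exons that are right by as much as about ten percentage points. An export setting can thus forfeit what quadrupling the curated set would gain. The mechanism has not been established.

GlimmerHMM's exon accuracy is nearly indifferent to this choice. It keeps the longer flanks because short ones offer it nothing useful and, with 1,000 training genes, reduce its per-nucleotide accuracy by some five points.

Evaluate on curated genes from a chromosome unused in training, matching both exon boundaries, since SNAP's whole-gene score reveals little of the damage. Expect SNAP to get most exons wrong even at the better setting. Make the two separate exports before commissioning more curation.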